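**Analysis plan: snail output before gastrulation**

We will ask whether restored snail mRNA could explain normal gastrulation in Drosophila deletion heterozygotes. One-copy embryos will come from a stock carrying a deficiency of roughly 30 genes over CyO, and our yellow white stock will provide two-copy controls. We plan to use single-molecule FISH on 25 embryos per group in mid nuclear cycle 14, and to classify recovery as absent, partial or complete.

**Crosses.** We will mate deficiency males to yellow white females, and deficiency females to yellow white males. Maternal transmission adds about 0.25 to the snail ratio, so a single direction could decide our classification for us.

**Measurement.** Both sets will be stained in one batch with the controls. Genotyped two-copy siblings will be included to detect changes unrelated to the embryo's copy number.

**Calculation.** Each direction will yield R, the one-copy mean divided by the two-copy mean, and a recovered fraction of 2R − 1. Ratios within 0.05 of each other, allowing for uncertainty, will count as interchangeable.

**Reporting.** If the maternal ratio is higher, we can safely write, "Apparent compensation depended on cross direction, probably reflecting maternal genotype." It would go too far to write that reduced dosage of oogenesis genes caused the difference, since the balancer or stock background could also do so. Calling the paternal ratio the true value would likewise overreach.

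**Decision.** Where the directions disagree, we will present both, classify provisionally from the paternal cross, and require a precise deletion before resting our account of gastrulation on that number.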